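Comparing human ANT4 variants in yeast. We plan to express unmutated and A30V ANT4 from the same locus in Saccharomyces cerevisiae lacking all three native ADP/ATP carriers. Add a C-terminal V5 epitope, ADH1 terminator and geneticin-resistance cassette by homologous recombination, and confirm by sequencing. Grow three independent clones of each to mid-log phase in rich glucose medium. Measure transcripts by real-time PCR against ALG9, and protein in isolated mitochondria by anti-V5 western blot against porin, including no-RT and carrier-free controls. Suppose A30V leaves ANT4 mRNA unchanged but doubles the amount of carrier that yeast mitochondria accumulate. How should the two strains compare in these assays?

Real-time PCR reports transcript abundance, while the blot reports accumulated mitochondrial carrier. Could V5 distort the comparison by affecting folding or import? Both proteins carry the same short tag, far from residue 30 in the sequence, and share a locus and terminator. The tag would have to affect one variant differently to change their ratio, and nothing suggests that. Growth on glucose also does not require a working carrier.

The no-RT controls should show negligible amplification, and carrier-free mitochondria no V5 band. ANT4 mRNA normalized to ALG9 should match between strains (ΔΔCt near zero), while A30V should give about twice the V5-to-porin signal, at the same apparent size.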